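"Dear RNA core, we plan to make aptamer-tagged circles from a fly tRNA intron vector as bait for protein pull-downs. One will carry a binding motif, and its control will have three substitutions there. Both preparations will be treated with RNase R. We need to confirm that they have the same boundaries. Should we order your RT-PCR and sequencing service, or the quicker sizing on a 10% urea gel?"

"Thank you for the details. Most clients worry about leftover linear precursor, which your RNase R step should largely remove.

"Our concern is that sizing infers a molecule's length from how easily it passes through a gel. That is dependable for fully unfolded chains, but a loop with no ends may hold on to structure, and small sequence changes may then alter its progress.

"Your motif lies within such a loop. Should the control lag behind the bait, our sizing report would make it seem longer, and you might rebuild a properly matched control or distrust good pull-downs. Two bands might also persuade you that a preparation contained mis-spliced RNA.

"Please order the sequencing. With tRNA intron circles, a few substitutions can produce a repeatable lag although the splice junction is unchanged, and material with one junction sequence can resolve into a doublet. We regard conformation or base modification as the probable cause, without proof of either, and can't predict whether your motif will show it.

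"Send both RNAs with their precursor sequences. We will reverse transcribe, amplify with divergent primers, and read several clones per construct, checking for retained exon bases and missing intron bases. If the junctions agree, our report will say that no boundary difference was detected. If you see a shift on your own gels in the meantime, describe it simply as a mobility difference of unknown cause."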